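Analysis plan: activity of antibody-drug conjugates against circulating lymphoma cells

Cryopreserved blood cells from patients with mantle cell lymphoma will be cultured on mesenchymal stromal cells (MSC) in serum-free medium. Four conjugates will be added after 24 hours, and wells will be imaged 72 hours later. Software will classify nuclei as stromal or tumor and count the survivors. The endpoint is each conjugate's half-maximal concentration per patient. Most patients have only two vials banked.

All tumor cells will be plated in MSC-conditioned medium. Separate MSC dishes at about 70% confluence will be rinsed with PBS and kept in screening medium for three days. On thawing day, this medium will be centrifuged and used immediately, undiluted, to suspend the cells. One volume of suspension will be added gently to the two volumes already covering MSC seeded the previous day.

The reason is that primary leukemia cells added in fresh medium can detach stroma, and lymphoma cells might do likewise. The resulting clumps defeat segmentation and make fitted potencies unreliable. Stroma-only controls remain intact, so they offer no assurance.

Coculture wells will be inspected for holes and clumps before dosing and at readout. Vehicle wells will be checked for low MSC counts and scattered replicates. Strongly detached screens will be excluded and repeated.

Support for this precaution is limited and comes from leukemia on one MSC line. Several plentiful samples will therefore be run in both media. Where both layers hold, viability and potency should agree as closely as independent repeats.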